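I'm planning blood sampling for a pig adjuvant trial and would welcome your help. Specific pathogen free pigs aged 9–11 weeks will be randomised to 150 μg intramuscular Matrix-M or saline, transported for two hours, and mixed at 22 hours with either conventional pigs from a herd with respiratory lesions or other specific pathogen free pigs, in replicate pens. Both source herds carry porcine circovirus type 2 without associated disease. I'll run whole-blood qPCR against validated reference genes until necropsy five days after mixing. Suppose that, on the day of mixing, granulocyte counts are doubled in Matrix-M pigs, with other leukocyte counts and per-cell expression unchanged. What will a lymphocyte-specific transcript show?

The transcript should look modestly lower in the Matrix-M pigs, even though their lymphocytes have not changed. Whole-blood qPCR measures it against reference transcripts contributed by all the leukocytes, and extra granulocytes add reference RNA without adding any target.

The size of the fall depends on the granulocytes' share of the reference signal. If that share is normally f, doubling them gives a relative expression of 1/(1 + f). Granulocytes contain less RNA per cell than lymphocytes, so their share is usually smaller than the differential count suggests. An illustrative share of 20 to 40% gives about 0.83 to 0.71 times the saline value, or roughly a quarter to half a cycle. That is small enough to be obscured by variation between pigs. Validated reference genes do not prevent this effect, because they can be perfectly stable while the mixture of cells shifts.

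The background circovirus could conceivably upset this prediction, since immune stimulation and stress can favour its replication, and circovirus disease depletes lymphocytes. However, it would have to alter lymphocyte numbers or expression differently between the groups by this sampling time. Twenty-two hours allows only about one round of viral replication, whereas depletion develops over weeks. Both randomised groups share the source herd and transport, and contact with the new pigs is only just beginning. Most directly, other leukocyte counts and per-cell expression are unchanged in your scenario, leaving the virus no route to change this result.

The dilution reading therefore holds. Take a differential count from each bleed so that you can interpret expression alongside cell composition, and expect an apparent fall of very roughly 15 to 30% on the day of mixing, caused by the additional granulocyte RNA and implying no suppression of the lymphocytes.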